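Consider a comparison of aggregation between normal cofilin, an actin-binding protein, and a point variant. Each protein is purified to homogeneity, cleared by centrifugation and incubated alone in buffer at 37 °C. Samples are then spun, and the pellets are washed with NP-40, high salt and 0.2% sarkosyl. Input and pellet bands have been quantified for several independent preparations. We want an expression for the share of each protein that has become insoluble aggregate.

Begin with the routes into the pellet. Its signal is P = aA + bB, where A is aggregated protein, B is functional protein bound to a large assembly, and a and b are the shares surviving the washes.

In tissue, mild washes leave F-actin behind, so bB can dominate. A fall in B can then lower P even while A rises. That situation calls for harsher washes, verified to remove actin and retain a known aggregate.

Here, however, purified cofilin was incubated alone. There are no actin filaments to bind, so B = 0 and P = aA. Harsher washing has no bound pool to remove and could only lower recovery.

The ordinary calculation therefore applies. With input signal T, the detergent-insoluble share is f = P/T, after both signals are scaled to the same starting volume. Keep bands within the linear range, calculate f for each independent preparation, and compare the two proteins. A higher f for the variant means that it forms more aggregate resistant to these washes.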